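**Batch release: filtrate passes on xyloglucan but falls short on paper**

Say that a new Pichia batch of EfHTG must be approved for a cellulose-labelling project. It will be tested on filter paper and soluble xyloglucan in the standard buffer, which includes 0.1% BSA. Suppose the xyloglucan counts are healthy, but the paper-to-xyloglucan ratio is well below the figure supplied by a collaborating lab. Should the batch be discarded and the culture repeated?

Hold the batch and ask which BSA concentration and paper treatment the collaborators use. EfHTG gives far lower paper activity with 0.1% BSA than with percent amounts, while xyloglucan activity stays similar, so a good batch can miss a target set in another buffer.

Retest on both donors at 0.1% and 3% (w/v), in triplicate, subtracting heat-inactivated blanks. If paper activity increases, adopt the higher range for both donors in release testing. Record BSA beside each ratio, and approve or reject the batch against a target obtained at that same concentration on the same kind of paper.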